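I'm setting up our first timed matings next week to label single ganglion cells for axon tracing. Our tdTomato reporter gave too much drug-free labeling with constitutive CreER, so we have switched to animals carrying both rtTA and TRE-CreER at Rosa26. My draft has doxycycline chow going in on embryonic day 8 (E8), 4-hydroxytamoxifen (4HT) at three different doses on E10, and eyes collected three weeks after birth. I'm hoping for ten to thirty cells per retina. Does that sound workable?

Move the doxycycline to E3, counted from the plug. Two days would seem enough to make CreER, but this promoter can become unresponsive if it sits unused beyond about E5, probably through epigenetic silencing. Your draft could leave all three dose groups blank, however much 4HT you gave.

Use chow at 1.75 mg/g, or pilot water at 1 mg/mL, from E3 through E11. Keep that schedule identical while varying the single intraperitoneal 4HT dose at E10. Add doxycycline-only litters for background and a positive control given doxycycline from conception plus 4HT. Reserve that earliest start for the control, because it allows some untimed recombination.

Sort retinas into blank, 1–50 cells, and denser, then choose the dose giving the most traceable axons. Divide the number you need by the usable fraction to set your minimum collection, allowing for roughly a third being blank. If background appears, lower doxycycline or start at E4.

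The E2–E4 window rests on limited evidence, so keeping one E8 group would let you check it with your reporter.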